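In Parkin-overexpressing RPE1 cells, 10 µM of the Ca²⁺ chelator BAPTA-AM markedly reduces general autophagic flux, with or without the mitophagy trigger CCCP. It also strongly blocks mitochondrial clearance. Because clearance needs autophagy, this dose can make a general defect look like a mitophagy-specific need for Ca²⁺. The lost flux probably contributes to the block, though its share isn't established, nor is whether chelation itself causes the loss.

In these cells, use 5 µM BAPTA-AM instead. Expect weaker inhibition of clearance with no detectable change in flux. A workable schedule is 3 h of CCCP plus chelator, then 21 h in fresh medium before scoring clearance, although short exposure isn't shown to protect flux.

The lower dose does not prove Ca²⁺ dependence. At 5 µM, mitochondria fragment and recruit Parkin normally but cluster less around the nucleus. This could reflect a need for Ca²⁺ signals. Alternatively, both doses could act through one off-target effect, perhaps on microtubule transport, with the flux loss at 5 µM too small to detect. The slower chelator EGTA-AM leaves clearance unchanged at 5 or 10 µM, which fits fast, local Ca²⁺ signals but also an off-target effect or unequal loading.

So seek evidence that doesn't rely on BAPTA. One workable option is to silence the mitochondrial Ca²⁺ uniporter or all three IP3 receptors together. Either reduces clearance by microscopy, whereas single-receptor knockdowns do not. Immunoblots can miss the defect, and the knockdowns need their own flux controls.

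These doses are known to behave this way only in this cell line with CCCP. Disrupting Ca²⁺ signalling does not always block autophagy, since chicken DT40 cells lacking IP3 receptors keep their flux.

For other systems or doses, check flux first. Treat replicate wells with vehicle or each candidate dose, with and without CCCP, each with and without 200 nM bafilomycin A1. Blot for lipidated LC3. Bafilomycin must clearly raise it in vehicle for the test to count. If the rise with chelator matches vehicle, keep that dose. If it shrinks, lower the dose and retest. Score clearance in matched wells without bafilomycin. This detects a marked flux loss, but can miss a small one and doesn't show why.

Using 10 µM is right when you ask only whether the compound affects autophagy, rather than whether Ca²⁺ is needed. You also need no flux control if a chelator leaves clearance unchanged.

If clearance falls at a dose that spares flux, use that dose and test for a Ca²⁺ requirement independently. If clearance falls only where flux also falls, make no mitophagy-specific claim from chelation.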